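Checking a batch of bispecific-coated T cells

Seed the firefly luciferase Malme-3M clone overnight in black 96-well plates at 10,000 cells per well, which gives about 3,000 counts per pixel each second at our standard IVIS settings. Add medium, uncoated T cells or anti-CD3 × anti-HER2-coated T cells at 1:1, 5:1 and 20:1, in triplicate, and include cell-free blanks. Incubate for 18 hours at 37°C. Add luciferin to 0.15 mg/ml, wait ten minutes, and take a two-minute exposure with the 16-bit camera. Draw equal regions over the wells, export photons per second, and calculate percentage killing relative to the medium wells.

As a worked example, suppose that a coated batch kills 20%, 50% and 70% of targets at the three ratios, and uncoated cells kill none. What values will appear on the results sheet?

Your calculation needs recorded light to track living targets, so it helps to check what else each step does. The black plate absorbs some light and limits crosstalk, while the medium absorbs a little, but both act about equally across wells. The T cells make no luciferase and should cause little shading. Luciferin at 0.15 mg/ml with a ten-minute wait is ordinary, and cooling on the bench should affect the wells similarly. Background would have to approach the weakest sample's signal to matter, and 30% of such a bright control is far above it.

The exposure, however, also fills the camera's range. At 3,000 counts per pixel per second, two minutes would give 360,000 counts, whereas a 16-bit pixel stops at 65,535. Your medium wells are about 5.5 times over the limit, even before allowing for any further growth during the assay.

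With 20%, 50% and 70% killing, the treated wells would give 288,000, 180,000 and 108,000 counts per pixel. All of these are also recorded as 65,535. Killing would have to exceed about 82% before a typical pixel came off the ceiling. Exporting photons per second only rescales the clipped counts, so it cannot recover the lost signal, although the software may display a saturation warning.

Your sheet will therefore show approximately 0% killing at all three ratios for both coated and uncoated cells, and a good batch would appear inactive. Dimmer, unsaturated pixels at the well edges may produce a small apparent dose response, but it will fall well short of the truth. Use an exposure of about ten seconds, giving roughly 30,000 counts in the controls, or use auto-exposure, and confirm that no pixels are saturated. A plate that is still glowing can simply be imaged again. You should then see about 20%, 50% and 70% for coated cells and zero for uncoated cells.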